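An ice bucket can make an antibody look species-specific. After cold preincubation, one antibody blocks the human cell-death protein BAK but misses the mouse version, which it binds more slowly. Preincubating at 30 °C lets it block the mouse protein too.

A buffer can likewise misrepresent enzymes that soften plant tissue. Their preferred pH varies widely, so a neutral solution may nearly silence one that excels in acid. Both tests penalise whichever candidate is furthest from its working range.

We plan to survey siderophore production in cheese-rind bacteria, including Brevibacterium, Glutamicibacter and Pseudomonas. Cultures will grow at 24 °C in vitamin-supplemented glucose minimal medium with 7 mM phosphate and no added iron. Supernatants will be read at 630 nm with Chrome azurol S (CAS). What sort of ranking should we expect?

With dissimilar strains on one recipe, expect the order to reflect suitability as well as ability. Glucose takes the place of the ice or buffer, so some low scorers may be strong producers. This remains a suspicion for rind bacteria, but among soil strains glucose can mask a Pseudomonas, and succinate a Rhodococcus. Do not accept a ranking from either substrate alone.

1. Run separate 20 mM glucose and succinate cultures, plus a third substrate if possible.
2. Compare 7 and 70 mM phosphate on several strains, since low phosphate can reduce yield almost threefold.
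3. Dilute full-phosphate supernatants and blank fivefold in water to limit interference with CAS.
4. Rank by best titer, and try another medium before rejecting poor growers.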